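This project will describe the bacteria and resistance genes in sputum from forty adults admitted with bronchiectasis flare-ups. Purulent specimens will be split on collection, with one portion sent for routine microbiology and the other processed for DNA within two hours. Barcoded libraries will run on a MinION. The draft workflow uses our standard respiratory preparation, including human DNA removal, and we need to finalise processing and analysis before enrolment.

We will retain host depletion for every specimen. Omitting it makes sense for positive blood culture broth, where microbial growth leaves only about a 1.6-fold gain to weigh against the risk of impure DNA. Our sequencing portion is processed within two hours without culture, and purulent sputum is dominated by neutrophil DNA. With a host fraction h of 0.98, for example, the maximum gain of 1/(1−h) is 50-fold.

We will liquefy the sputum, selectively lyse human cells, digest the exposed DNA and wash the microbial pellet before extraction. Extracts will be checked for concentration and purity, and bead-cleaned where necessary. A blank will accompany each batch.

After sequencing, we will exclude residual human reads, assign species and screen for resistance genes. Coverage will be calculated as each organism's sequenced bases divided by its genome size. Below 25×, an undetected gene will be recorded as inconclusive. Findings will be compared with culture and phenotypic susceptibility results.

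Because selective lysis can also destroy delicate bacteria, we will check recovery using a mixture of known species.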